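Collagen that stays liquid on warming looks like a bad batch. If iodixanol was mixed in to improve imaging, however, the collagen may be sound. The additive prevents fibrils from assembling, so the suggested approach is to add it after setting.

Similarly, a protein stored in the detergent CHAPS can melt well below its published temperature, probably because detergent favours the unfolded form's exposed oily patches. Each helper may be abundant enough to decide which state a protein adopts.

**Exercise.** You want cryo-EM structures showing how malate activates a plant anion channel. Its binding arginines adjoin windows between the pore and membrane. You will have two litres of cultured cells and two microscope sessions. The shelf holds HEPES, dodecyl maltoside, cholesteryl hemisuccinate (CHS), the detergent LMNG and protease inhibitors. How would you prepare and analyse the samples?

**Solution.** Whatever replaces the membrane will press against the protein at high local concentration, and may select a state. The habitual stabiliser, CHS, corresponds to iodixanol and CHAPS, while pore clearance corresponds to gelling or staying folded. Its particular action must be learned: the sterol can enter the windows while the succinate occupies malate's sites, probably locking in lipid plugs. Both structures would look blocked, falsely suggesting that only voltage or a bilayer was lacking.

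Unlike iodixanol, CHS should not simply be added later, since it could still reach those sites.

- Extract in dodecyl maltoside and exchange into LMNG, using no CHS at any stage.
- Collect one dataset with 10 mM malate and one without.
- Classify both on the pore and windows, avoiding symmetry, which blurs lipids.
- Measure pore radii with and without modelled lipids to distinguish plugging from protein constriction.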